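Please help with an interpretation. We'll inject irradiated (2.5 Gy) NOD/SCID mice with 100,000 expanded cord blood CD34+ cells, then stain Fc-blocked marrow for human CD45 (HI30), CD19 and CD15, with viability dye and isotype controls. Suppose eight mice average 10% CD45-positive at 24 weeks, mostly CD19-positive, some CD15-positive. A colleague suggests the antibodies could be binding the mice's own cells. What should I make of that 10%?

A mouse marrow cell in the staining tube could acquire signal through true cross-reactivity or through nonspecific sticking. It carries abundant CD45, but HI30 recognizes the human protein and does not appreciably bind the mouse version. Its Fc receptors are blocked, and if it dies during harvesting and becomes sticky, the viability dye excludes it. Irradiation occurred 24 weeks earlier, so the acutely damaged cells have long since been cleared. Remaining stickiness or autofluorescence would also show in the isotype controls. Such background is typically around a few tenths of a percent or less, and would need to be tens of times higher to explain 10%.

The lineage pattern is further evidence. A developing B cell in a NOD/SCID mouse cannot properly complete antigen receptor rearrangement and stalls early, while the host cells most prone to sticking are myeloid. Neither should produce a distinct population positive for both human CD45 and human CD19. CD15 is a carbohydrate epitope and is less inherently species-specific, but scoring it within the human CD45 gate addresses that concern.

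An injected human progenitor, by contrast, has a straightforward route to this result. It circulates, homes within hours to marrow where irradiation has opened space, and encounters no effective T or B cell rejection. Its descendants grow in an environment that favours human B cell development and supports myeloid development less well. Granulocytes survive only days, so human CD15-positive cells at 24 weeks indicate continuing production.

The 10% should be read as real human engraftment, averaging about a tenth of the viable marrow cells analysed, with the B-dominant lymphoid and myeloid output expected in this strain. Marrow from an irradiated, uninjected mouse would demonstrate the background directly to the colleague, but is very unlikely to change that interpretation.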